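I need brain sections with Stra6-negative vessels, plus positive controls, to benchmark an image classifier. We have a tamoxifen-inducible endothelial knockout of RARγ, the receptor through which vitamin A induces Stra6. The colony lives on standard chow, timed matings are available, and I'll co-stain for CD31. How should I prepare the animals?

Your blank would come from tissue that has already met the stimulus, and living tissue seldom resets the moment an input ends. A primate retina returned to darkness can respond more strongly to faint flashes than it did originally, probably because intervening light has weakened a suppressive circuit.

Here the earlier exposure is vitamin A in chow. Stra6 induced before deletion lingers for weeks, probably as old protein, so your supposed negatives would stain as though they didn't need RARγ.

Arrange for the receptor to go before the vitamin arrives. Feed a vitamin A-free diet from embryonic day 14, through nursing and weaning, watching the pups' health. Give knockouts and Cre-negative littermates three daily 2 mg tamoxifen doses at four weeks. Restore 14,000 IU/kg vitamin A at five weeks to recover your positives, and collect at six.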